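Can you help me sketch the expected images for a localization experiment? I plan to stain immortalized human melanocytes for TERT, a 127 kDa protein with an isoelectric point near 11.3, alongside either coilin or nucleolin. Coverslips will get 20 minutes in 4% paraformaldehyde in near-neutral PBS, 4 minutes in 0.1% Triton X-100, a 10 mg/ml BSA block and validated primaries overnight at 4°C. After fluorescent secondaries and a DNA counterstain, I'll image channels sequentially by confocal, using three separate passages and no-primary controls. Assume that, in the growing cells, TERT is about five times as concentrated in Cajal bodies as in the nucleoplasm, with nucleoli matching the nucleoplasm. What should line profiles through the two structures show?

If these images misled me despite clean no-primary controls, I'd look first at fixation. A very basic protein left unfixed could move after permeabilization and stick to RNA-rich nucleoli, creating false enrichment. That would need a substantial pool to remain mobile, though. Twenty minutes in 4% paraformaldehyde before any detergent should anchor a large protein with many reactive residues, much of it already in complexes, so I think this is unlikely.

I'd next wonder whether dense structures exclude the antibodies. That could dim the nucleolar centres somewhat, but Triton and overnight incubation normally give adequate access, and erasing the Cajal body contrast would require losing about 80% of the signal there selectively. Optical blur matters more, since Cajal bodies are only roughly 0.3 to 1 micrometre across, but it should lower the peaks without hiding them.

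So I'd sketch diffuse nuclear TERT with a few bright dots. Across a Cajal body, TERT should peak together with coilin, approaching five times the nucleoplasmic level after background subtraction in large, well-focused bodies, and roughly two to four times in smaller ones. Across a nucleolus, nucleolin should rise and the DNA stain should dip, while TERT stays approximately flat at the nucleoplasmic level.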